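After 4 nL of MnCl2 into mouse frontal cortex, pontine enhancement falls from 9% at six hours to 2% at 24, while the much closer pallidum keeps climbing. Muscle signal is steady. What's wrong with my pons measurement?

Probably nothing is wrong. An early pontine peak with a continuing pallidal rise is what I'd expect from a small cortical bolus, because timing depends more on continuing supply and clearance than on distance.

Frontal cortex projects directly to the pontine nuclei, and fast axonal transport carries manganese at a few millimeters per hour, so it can be there well within six hours. As the injection site empties, which should be obvious on your 24 hour images, the supply falls, and manganese clears or moves on toward the cerebellum. The pallidum probably keeps receiving manganese from the heavily loaded striatum, though timing alone can't prove that route, and it retains manganese particularly well. Some of your early pontine signal may also be manganese passing through the descending fibers. Steady muscle signal argues against global scanner drift, as does having two regions move in opposite directions.

The one artifact I'd check is local. The ventral pons is far from a surface coil and close to bone and the basilar artery, so a change in head tilt or a one-voxel registration error can shift its mean. Overlay your region on both scans in each animal, and compare it with nearby unlabeled brainstem. A real signal should be focal, mainly on the injected side, and fade while its surroundings stay flat. If the surroundings fall too, correct the bias field and register the brainstem separately, or use T1 mapping if that doesn't settle it. Bear in mind that 2% may be indistinguishable from baseline.

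Assuming that looks fine, keep the data and report the two time points separately. Use about six hours for the pons and 24 for the pallidum. If you need the actual peak, scan a few mice at roughly 2, 4, 6, 10 and 24 hours, staggered across animals to limit anesthesia. That matters most when comparing groups, since slower transport could leave the pons brighter at 24 hours and be mistaken for a stronger projection.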